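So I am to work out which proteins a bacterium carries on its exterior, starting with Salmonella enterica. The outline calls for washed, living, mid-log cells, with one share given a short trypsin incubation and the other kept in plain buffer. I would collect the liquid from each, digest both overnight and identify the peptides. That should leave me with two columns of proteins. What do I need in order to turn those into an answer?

Subtracting one column from the other assumes that secretion contributes equally to both. Yet in live Salmonella enterica, FlgM and Sip proteins show up, depending on strain, after brief trypsin treatment and stay undetected in the digested control. Subtraction would call them surface proteins wherever they came from.

I will therefore compare known secreted proteins first. Similar recovery lets me subtract those proteins normally. Absence from both columns means I must confirm that my strain secretes them. Any found only with trypsin get reported as protease-dependent recovery.

My benchmate reads this and asks, "But why does it happen? Wouldn't that change what you do?"

I tell her that the cause is unknown. Trypsin might damage flagella and trigger export, or it might free protein already attached to the cells. Intact protein might instead be lost from the control during handling. All three would give the same two columns, so my advice holds whichever is right. I will confirm surface candidates by antibody labelling of intact cells before assigning a location.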